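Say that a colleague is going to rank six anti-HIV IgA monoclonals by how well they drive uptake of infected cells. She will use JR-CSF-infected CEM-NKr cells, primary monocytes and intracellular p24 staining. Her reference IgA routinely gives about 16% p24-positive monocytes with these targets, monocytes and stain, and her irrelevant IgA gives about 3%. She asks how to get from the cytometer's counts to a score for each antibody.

Subtract the irrelevant-antibody percentage from each test percentage. The reason follows from how a monocyte comes to be counted.

A monocyte can fall in the p24 gate through background staining or through uptake unrelated to antibody specificity. Call that percentage B. An active antibody adds a further percentage, S, so the test well reads T = B + S. A matched irrelevant antibody estimates B, which gives S = T − B.

This score can rank antibodies only if the targets allow a measurable S. In some labs, though not all, infected CEM-NKr cells give none with primary monocytes, and primary CD4+ T cells are needed instead. Her reference antibody, however, gives 16 − 3 = 13 percentage points in the very system she will use. That already shows that her targets work, so she can proceed as planned.

1. Incubate 30,000 infected CEM-NKr cells with each antibody for 30 minutes at 37°C, across 0.05–1 µg/mL. A range helps because an active IgA can plateau near 0.5 µg/mL. Include the usual reference, matched irrelevant and no-antibody wells.
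2. Label the monocytes with 0.1 µM CellTracker Deep Red for 20 minutes at 37°C, and wash them. The label defines the population being counted.
3. Add 90,000 monocytes per well and leave them for three hours at 37°C, since specific uptake takes about two hours to emerge.
4. Wash, and stain surface CD3 to identify attached targets. Fix in 4% paraformaldehyde, permeabilize, and stain p24.
5. Place the p24 gate using the no-antibody well. For each well, divide the number of p24-positive labeled monocytes by the total number of labeled monocytes and multiply by 100.
6. Calculate T − B at each concentration.

She should keep her CEM-NKr cells and rank the six antibodies by S at matched concentrations.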